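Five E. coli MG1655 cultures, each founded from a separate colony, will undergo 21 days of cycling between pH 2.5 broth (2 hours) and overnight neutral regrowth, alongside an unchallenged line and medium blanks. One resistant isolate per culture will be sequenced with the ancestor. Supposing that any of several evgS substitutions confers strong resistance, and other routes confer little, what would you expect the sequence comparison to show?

If this gave you a misleading answer despite clean controls, I would first suspect transfer between cultures. One resistant mutant could take over a neighbouring line and mimic independent evolution, while the blanks stayed sterile and the unchallenged line never enriched it. With separate founders and careful transfers that is unlikely, and sequencing would probably expose it through an identical evgS change plus shared incidental mutations. A shared substitution alone could simply be recurrence.

The other possibility is that a line never acquires a useful mutation, or loses it at the acid bottleneck. As a rough estimate, a few billion divisions per regrowth, at about 10⁻¹⁰ per specific substitution and with several suitable targets, supply around one mutant per cycle. Some will be lost, but strong survival advantages compound quickly, and 21 days gives repeated chances. Very small cultures would weaken that argument.

I would expect most, probably all five, resistant isolates to carry an evgS missense mutation absent from the ancestor. The substitutions should generally differ between lines, with repeats possible, alongside a few other mutations that are mostly unique to each line. Any shared adaptations to the broth should be distinguishable by also sequencing the unchallenged line.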